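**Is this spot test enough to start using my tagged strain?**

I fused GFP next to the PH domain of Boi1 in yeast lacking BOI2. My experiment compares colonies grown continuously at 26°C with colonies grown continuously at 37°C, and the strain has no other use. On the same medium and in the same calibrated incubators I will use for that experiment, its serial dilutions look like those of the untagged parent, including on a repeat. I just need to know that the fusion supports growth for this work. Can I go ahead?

Go ahead, and keep the untagged parent beside the fusion strain in both incubators. You have directly tested the two conditions your experiment uses.

Trouble with this sort of check arises when someone takes growth at both ends as proof of function across the range, or throws away such strains while hunting for conditional alleles. A few Boi1 PH-domain mutants grow at 26°C and 37°C yet fail at 35°C, perhaps because the extra PI(4,5)P2 made at higher heat props up a weakened protein. Your colonies stay at one tested temperature or the other, so your conclusion involves no guess about what lies between. A 35°C plate would not change your decision.

Start both strains from fresh cultures, plate matched cell numbers on the same batch of medium, and compare them at the same age. Save the spot photographs as your validation. In the methods, write that the fusion supports growth comparable to the parent at 26°C and 37°C, with intermediate temperatures untested.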